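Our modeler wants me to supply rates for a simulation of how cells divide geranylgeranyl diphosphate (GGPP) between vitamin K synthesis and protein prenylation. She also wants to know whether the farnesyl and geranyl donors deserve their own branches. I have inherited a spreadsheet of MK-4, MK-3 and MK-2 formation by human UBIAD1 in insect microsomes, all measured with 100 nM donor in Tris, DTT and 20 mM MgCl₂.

These rates could make her underweight MK-4 and overweight both side branches. In such microsomes, added magnesium suppresses GGPP use, which peaks without supplementation, but promotes shorter-donor use up to 30 mM. Before sending parameters, I will remeasure each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂ and calculate the MK-4 loss as 1 − (rate with / rate without). She will get three curves, because one correction factor cannot fix opposing effects. Laboratories disagree here, so I will verify our preparation's pH optimum as well as its magnesium response.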